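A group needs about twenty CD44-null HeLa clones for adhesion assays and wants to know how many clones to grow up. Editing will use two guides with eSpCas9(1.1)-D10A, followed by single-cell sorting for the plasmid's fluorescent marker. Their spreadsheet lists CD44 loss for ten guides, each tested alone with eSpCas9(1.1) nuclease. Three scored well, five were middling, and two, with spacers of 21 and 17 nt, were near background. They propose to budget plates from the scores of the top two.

The clone count depends on p, the probability that a transfected cell becomes null with the chosen pair. To see whether the spreadsheet supplies p, consider how its numbers arose.

A nuclease breaks DNA when one guide supports cutting by both HNH and RuvC. D10A disables RuvC, so a pair breaks DNA through two HNH cuts on opposite strands. A guide limited by poor RuvC cutting would therefore look bad in the spreadsheet yet nick adequately. A strong partner might also compensate for a weak one. The explanation is unsettled, but poor nuclease guides, including extended and truncated ones, can make excellent pairs. The spreadsheet thus gives neither p nor the best pair, and all ten guides remain candidates.

Now consider an unsorted well given a nickase pair. If a fraction T is transfected and background is B, the null fraction is approximately K = B + pT. Hence p = (K − B) / T, which is measured as follows.

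1. Enumerate all opposite-strand, PAM-out pairs within about 100 bp, with several partners per guide where available.
2. Deliver each with eSpCas9(1.1)-D10A in three independent transfections at equal total DNA. Include a non-targeting control for B, and single-guide nickase controls, which should stay too low to rank guides.
3. Read T near day 3 and K near day 10.
4. Rank by p, judging ties from replicate spread. Eliminate a guide only when all its pairs clearly lose.
5. Retest the leaders, sequence across both nicks, and take the best reproducible pair, settling ties by predicted off-targets.

Rescue is documented at few targets and has no general size, so it cannot be budgeted in advance. If all pairs disappoint, try ordinary or Sniper D10A before new spacers.

Finally, grow about 20 / p surviving marker-positive clones, adding a margin for chance and extra wells for cloning losses.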